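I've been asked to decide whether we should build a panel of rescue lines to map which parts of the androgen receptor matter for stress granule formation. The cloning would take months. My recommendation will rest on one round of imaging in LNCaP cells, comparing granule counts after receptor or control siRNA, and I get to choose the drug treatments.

A rescue needs a defect to reverse, and arsenite above about 100 µM would hide this one. I'll use a day of enzalutamide, starting at 10 µM, then 20 µM arsenite, with single-agent controls. Fixing at 30, 60 and 75 minutes should catch the early lag and its disappearance.

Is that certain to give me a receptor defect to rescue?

No. The combination induces granules, but the delay rests on one siRNA and might be off-target. I'll include an independent siRNA and recommend cloning only if it also slows assembly.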